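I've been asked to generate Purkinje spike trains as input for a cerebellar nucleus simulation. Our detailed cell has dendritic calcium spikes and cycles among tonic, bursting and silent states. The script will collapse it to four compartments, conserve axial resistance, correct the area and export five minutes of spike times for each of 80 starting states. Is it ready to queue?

The script compresses the path between two places that can each fire. Whenever that path shrinks, their coupling changes, and the repertoire can change with it.

Our soma would probably set off the dendrites prematurely, eliminating tonic firing. The nucleus would receive only bursts and pauses, and I'd misread its response as normal.

It isn't ready, then. Shortening an excitable tree can delete a mode, and the repair is distance rather than added load. I'll insert a 400 µm by 3 µm cylinder with dendritic channels next to the soma, and tune its length at our axial resistivity, refreshing the area correction. If bursts disappear, as they can in pyramidal models, it could be too short or too long, so I'll try both. Before exporting, I want all three states matching the detailed cell, with no calcium spikes during tonic firing and one per burst.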